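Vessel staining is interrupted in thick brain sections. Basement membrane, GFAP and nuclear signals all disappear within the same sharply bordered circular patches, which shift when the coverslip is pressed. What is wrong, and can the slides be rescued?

Those are almost certainly air bubbles under the coverslip, and the slides can usually be rescued. A patch that moves with pressure has to be in the mounting layer, and the refractive index mismatch disrupts every channel at once. Transmitted light should confirm it by showing a dark rim around each patch.

To remount from an aqueous medium, remove any sealant and stand the slide in PBS in the dark until the coverslip slides off by itself. Glycerol mountants often release within 15 to 30 minutes, while hardened ones may need several hours or overnight, helped by warming to 37 °C. Don't pry or drag the glass, because that shears the tissue. If you used a resin such as DPX, soak in xylene instead and remount in resin.

Rinse aqueous slides three times for five minutes in PBS, wick away the excess, and cover the still damp tissue with mountant at room temperature. About 60 to 100 µl suits a 24 × 50 mm coverslip, with more for very thick sections. Avoid shaking the bottle, discard the first drop, and lower the coverslip slowly from one edge. For sections around 100 µm or thicker, use a spacer of matching depth so the glass doesn't rock on the tissue and draw in air.

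If the bubbles appear only after a day or two, the medium is probably shrinking as it cures or evaporating at the edges. Switch to a nonsetting glycerol antifade, seal all four sides, and store the slides flat at 4 °C.

After remounting, check the formerly blank areas. Any that stay dim in fixed positions probably dried out, so exclude them or stain a spare section. Retake any images containing bubbles, since the gaps would be counted as vessel breaks. If a section is too precious to remount, image its clear regions first and try easing the bubbles toward an edge with very light pressure.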